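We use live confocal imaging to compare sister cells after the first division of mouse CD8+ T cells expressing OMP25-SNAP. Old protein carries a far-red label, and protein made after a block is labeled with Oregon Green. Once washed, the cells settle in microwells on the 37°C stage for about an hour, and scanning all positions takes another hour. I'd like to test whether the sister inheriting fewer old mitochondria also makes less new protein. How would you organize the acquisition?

Take your synthesis images immediately after cold washes, with the stage heater off. Spin the cells gently into chilled wells and image only as many positions as you can cover promptly.

Your present schedule allows one to two warm hours for mitophagy to deliver green protein to lysosomes, where it is degraded or quenched. Cells with little old label lose new label fastest, so this delay could create exactly the difference between sisters that you hope to test. Having both in the same frame offers no protection.

For each cell, measure total green intensity and subtract the value for tag-negative cells imaged at the same time. Check against freshly blocked cells too, since skipping the warm period can leave free dye. Use these first values to compare synthesis.

Then warm parallel chambers containing vehicle or 20 nM bafilomycin A, and revisit them at 30, 60 and 120 minutes. Divide each corrected intensity by its starting value. A gap that opens on warming and narrows with bafilomycin reflects clearance. Cold handling is a reasoned precaution, so check that pairs tolerate it, and include a bleaching control.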